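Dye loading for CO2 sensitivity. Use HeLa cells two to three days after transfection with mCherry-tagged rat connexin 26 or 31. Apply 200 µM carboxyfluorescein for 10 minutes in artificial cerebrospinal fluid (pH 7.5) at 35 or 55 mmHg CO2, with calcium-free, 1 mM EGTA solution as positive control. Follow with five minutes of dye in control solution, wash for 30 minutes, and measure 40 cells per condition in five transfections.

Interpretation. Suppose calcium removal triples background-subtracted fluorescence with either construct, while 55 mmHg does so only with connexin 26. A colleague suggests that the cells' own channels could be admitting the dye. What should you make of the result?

HeLa cells express very little connexin of their own, and any native channels would be shared by both sets of transfectants. If those channels admitted dye in response to CO2, the connexin 31 cells should also have brightened at 55 mmHg, since they had the same tag, transfection, solutions and wash. They did not, although calcium removal shows that they could load and retain dye equally well. Native channels therefore do not explain the difference, and extracellular pH was held constant. The result indicates that raising CO2 from 35 to 55 mmHg opens connexin 26 hemichannels, giving about as much loading as calcium removal, while connexin 31 shows no response over this range.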